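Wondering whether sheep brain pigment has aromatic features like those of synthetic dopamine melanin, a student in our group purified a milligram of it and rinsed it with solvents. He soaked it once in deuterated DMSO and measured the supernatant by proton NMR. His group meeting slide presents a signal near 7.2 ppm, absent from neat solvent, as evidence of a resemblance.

Crediting the pigment with everything missing from the blank is customary, but it overlooks compounds riding on the pellet. With neuromelanin only about 5% soluble, these look deceptively strong, and the 7.2 ppm signal normally disappears on re-extraction. Sheep pigment needs its own check. He should give the same pellet two or three further 48-hour extractions in fresh DMSO-d6, using very slow stirring alone, and record matching long, water-suppressed acquisitions. He should then run DOSY, withholding assignment from peaks that wash out or diffuse faster than dolichol's 5.1 ppm resonance.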